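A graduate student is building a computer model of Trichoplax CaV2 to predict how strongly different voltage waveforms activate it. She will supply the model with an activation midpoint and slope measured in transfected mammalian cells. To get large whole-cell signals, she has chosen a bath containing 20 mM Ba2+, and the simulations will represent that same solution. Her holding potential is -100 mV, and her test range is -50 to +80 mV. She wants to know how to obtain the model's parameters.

**1. Most people would run ascending steps with generous rests and fit the peaks. Why would that mislead the model?**

This channel passes less Ba2+ current with each successive pulse, even after a full minute at -100 mV. The late, positive steps therefore come out too small. The fitted midpoint will probably be too negative, making the model overpredict opening during modest depolarizations.

**2. How should she record instead?**

In every sweep, she should hyperpolarize to -200 mV for 50 ms and go straight to the test voltage, which prevents the decline. She can begin with 200 ms tests separated by 30 s at -100 mV. She then calculates G = I/(V - Vrev), using the apparent reversal potential, and fits G/Gmax = 1/(1 + exp((Vhalf - V)/k)) for midpoint Vhalf and slope factor k.

**3. What should she verify before simulating?**

She should plot peak against pulse number for repeated +10 mV steps, with and without the hyperpolarization. Adding it should flatten the Ba2+ plot, leave a Ca2+ control unaffected and cause no growth in leak. Why it works remains unknown.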